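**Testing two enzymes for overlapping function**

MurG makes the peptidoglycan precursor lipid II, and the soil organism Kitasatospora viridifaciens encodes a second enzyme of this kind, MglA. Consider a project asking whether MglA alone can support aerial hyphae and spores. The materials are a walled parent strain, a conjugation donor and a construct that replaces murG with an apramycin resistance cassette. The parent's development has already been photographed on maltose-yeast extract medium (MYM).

Choose the recovery medium separately from the comparison medium. MYM seems the natural choice for both, especially as sucrose induces wall-deficient cells. Yet selection on MYM can yield no murG deletions, even though established mutants grow and sporulate normally on it. Recover them on high-sucrose L-phase medium (LPMA).

1. Combine 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Autoclave, then add magnesium chloride to 25 mM and horse serum to 5%.
2. Mate on LPMA at 30°C. After about 20 hours, overlay with apramycin at 50 µg/mL and nalidixic acid to remove the donor. If mating is poor, mate on standard agar and transfer to LPMA for selection.
3. Expect colonies in about a week, and keep plates for two. Select on MYM in parallel, ideally including a dispensable gene deletion, to separate medium effects from failed delivery.
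4. Restreak and screen on LPMA for colonies that resist apramycin but have lost the backbone resistance. The gene disappears at the second crossover, so the medium still matters here.
5. Exclude intact murG by sensitive PCR. These cells contain multiple chromosomes, and resistant colonies can retain the gene.
6. Transfer confirmed mutants promptly to MYM, because long osmotic stress can select variants that multiply without walls. Check for hyphae, and compare independent mutants with the parent after about seven days.
7. Test low doses of penicillin and ampicillin, using tetracycline as a control. Normal appearance can conceal greater sensitivity to wall-targeting drugs.

The support is qualitative and limited to one gene in one species, and the timings and mating details are starting points. Osmotic induction of mglA is an untested explanation, with osmotic protection, other ingredients and suppressors also possible. Do not expect walled growth without a functional substitute enzyme.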